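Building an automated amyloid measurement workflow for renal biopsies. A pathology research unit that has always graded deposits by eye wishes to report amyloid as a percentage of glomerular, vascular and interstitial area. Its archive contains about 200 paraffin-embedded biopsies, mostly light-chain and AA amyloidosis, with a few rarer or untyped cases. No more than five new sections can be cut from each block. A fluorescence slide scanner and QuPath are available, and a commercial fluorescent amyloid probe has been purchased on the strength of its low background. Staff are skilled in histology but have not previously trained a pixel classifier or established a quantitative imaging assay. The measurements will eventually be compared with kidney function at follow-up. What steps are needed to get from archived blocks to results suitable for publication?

Start by validating the probe on about 20 biopsies spanning amyloid types and burdens, because low background doesn't guarantee that it detects all deposits equally. Include AL kappa, AL lambda, AA and rarer types, plus amyloid-free controls with diabetic sclerosis and fibrosis. Confirm ethical approval, and optimise concentration on spare nephrectomy or autopsy tissue. If the probe misses deposits, fall back on Congo red fluorescence with a Texas Red filter.

Allocate one section to the probe, an adjacent one to Congo red, one to PAS, one to typing where needed and one to reserve. Keep probe sections at a constant 3 to 4 µm, but use 8 to 10 µm for Congo red polarisation and mass spectrometry typing. Cut all five in one sitting to save tissue, leaving the other blocks until the pilot passes. Scanning before staining gives you an autofluorescence control without spending a section.

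Stain in randomised batches, each with a control section, and scan at 20× with fixed, non-saturating exposures. In QuPath, outline cortex, glomeruli and vessels by hand, excluding folds and casts. The remaining cortex is tubulointerstitium unless you also exclude tubules. Try a simple threshold first. If autofluorescence defeats it, train a random trees pixel classifier at about 1 µm per pixel, using small annotations from 20 to 30 varied cases. Lock the settings, then test against a blinded pathologist's outlines in 30 different patients. Report overlap, Bland-Altman bias and agreement between observers, checking each amyloid type separately.

Run the archive, inspect every overlay, and divide amyloid area by each compartment's area. Set adequacy rules beforehand, such as at least five glomeruli, and record absent vessels as missing.

Agree the outcome analysis with a statistician before unblinding, accounting for baseline eGFR, proteinuria, amyloid type, treatment and death as a competing risk. Reviewers will want to know whether the percentages add anything to visual grading, so include that comparison and share your classifier and scripts.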